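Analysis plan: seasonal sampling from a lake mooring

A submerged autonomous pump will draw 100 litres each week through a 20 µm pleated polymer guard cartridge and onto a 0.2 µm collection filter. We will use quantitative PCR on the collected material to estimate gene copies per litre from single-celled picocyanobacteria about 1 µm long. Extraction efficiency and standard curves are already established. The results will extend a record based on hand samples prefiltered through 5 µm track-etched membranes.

We will substitute a 35 µm pleated polypropylene guard and verify cell passage before deployment. Fibrous media rated at 20 µm can retain roughly a third of such cells, a loss that PCR standards cannot detect.

Using replicate cytometry counts at working flow, we will calculate recovery as concentration × volume reaching the collector, divided by concentration × volume entering. We will require a guard-to-membrane recovery ratio near one, going coarser if necessary. Because evidence for 35 µm is sparse, we will check both culture and 100 litres of lake water.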